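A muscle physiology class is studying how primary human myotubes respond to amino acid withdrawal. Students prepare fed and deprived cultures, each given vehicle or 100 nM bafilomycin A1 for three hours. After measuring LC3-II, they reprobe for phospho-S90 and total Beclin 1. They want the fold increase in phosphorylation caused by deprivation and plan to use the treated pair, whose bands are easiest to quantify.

**Why might their plan understate the response?**

Bafilomycin can induce S90 phosphorylation despite ample nutrients, inflating their fed reference.

**What should they calculate?**

With P defined as phospho-S90 over total Beclin 1, they should take P(deprived)/P(fed) from the vehicle lanes.

**How can they check whether myotubes show this drug effect?**

The evidence is limited to cancer lines, so they should measure P(fed with drug)/P(fed). They can also pretreat separate fed cultures with 5 mM N-acetylcysteine for one hour before drug or vehicle. Losing the increase would implicate reactive oxygen species.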